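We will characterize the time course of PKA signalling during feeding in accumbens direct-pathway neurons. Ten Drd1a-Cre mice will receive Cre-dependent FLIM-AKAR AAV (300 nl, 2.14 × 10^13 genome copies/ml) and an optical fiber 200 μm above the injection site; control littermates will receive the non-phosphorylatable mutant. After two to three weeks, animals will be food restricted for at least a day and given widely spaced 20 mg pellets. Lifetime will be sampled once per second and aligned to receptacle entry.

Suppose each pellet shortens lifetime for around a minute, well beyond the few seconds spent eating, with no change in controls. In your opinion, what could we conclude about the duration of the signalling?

Your signal passes from receptor activation through cAMP to PKA, which phosphorylates the sensor. The sensor then folds, increasing FRET and shortening donor lifetime until a phosphatase resets it. The fiber pools photons from many direct-pathway neurons, and the flat mutant trace argues strongly against movement, blood absorption or pH as the cause. Sampling once per second is ample for a response this long.

One concern is that abundant sensor could tie up kinase or phosphatase and stretch the response, which the mutant would not reveal. To turn a few seconds into a minute, it would have to slow recovery roughly tenfold. Sensor concentration is probably in the micromolar range, but it joins a large pool of endogenous phosphoproteins, in neurons rich in PKA and phosphatases. Only the phosphorylated fraction loads the phosphatases, and one pellet is unlikely to drive that fraction near its maximum. Some buffering is plausible, but distortion on that scale is unlikely, and viral titre alone is no evidence of it. Similar decay times in dim and bright animals would be a useful check from data you will already have.

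The other consideration is what remains after the kinase switches off. Phosphate stays on the sensor until removed, so the trace reports the balance of phosphorylation and dephosphorylation. That balance is also what governs real substrates, and PKA can itself restrain phosphatase activity through DARPP-32. Persistence at this step is therefore a meaningful part of the signalling, although individual substrates will recover at their own rates.

I would conclude that each pellet raises net PKA-dependent phosphorylation in this population for about a minute, well outlasting consumption. That does not require dopamine, cAMP or kinase activity to stay elevated throughout, or every neuron to respond for the whole minute, but it does support a brief feeding event leaving a prolonged biochemical signal.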